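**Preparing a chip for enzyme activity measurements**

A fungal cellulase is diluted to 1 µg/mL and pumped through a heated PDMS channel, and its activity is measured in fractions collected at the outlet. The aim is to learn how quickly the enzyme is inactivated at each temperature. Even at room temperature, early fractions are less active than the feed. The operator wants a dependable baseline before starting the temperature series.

The usual remedy is to block the walls with an MPC polymer such as Lipidure-CM5206 dissolved in ethanol, but PDMS treated that way can take up nearly as much protein as before. Ethanol hardly swells the material, so the deposit probably has little grip. Enzyme left on the walls then looks like enzyme inactivated.

**Fix:** Change the coating solvent.

1. In a fume hood, dissolve 71 mg of polymer in 1 mL absolute ethanol plus 9 mL chloroform, giving 0.5 wt%. The swelling caused by chloroform is thought to lodge the chains in the surface.
2. Using glass and PTFE, fill and drain the bonded chip. Try a short exposure on a spare first, watching for warping or lifting.
3. Dry until its size has recovered and its weight is steady, then rinse with buffer.

**Confirm:** Compare inlet and outlet activity at room temperature and 1 µg/mL. Support for this treatment is limited to labelled albumin, so cellulase needs its own check. If a deficit remains, test the syringe and tubing separately.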